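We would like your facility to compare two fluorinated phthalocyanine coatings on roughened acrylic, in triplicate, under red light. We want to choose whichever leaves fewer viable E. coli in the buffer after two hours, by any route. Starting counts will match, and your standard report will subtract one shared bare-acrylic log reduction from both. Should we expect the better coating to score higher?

Yes, within replicate error. A baseline that acts on the outcome can shrink an apparent effect, as when an inactivated blocker of synaptic release, possibly still slightly active, shifts fly neuron branching the same way as the working version.

That may well happen here. Bare rough acrylic takes up cells, probably by adhesion, while fluorinated coatings can lose hardly any in darkness. Subtracting the bare value then understates photosensitized killing.

To mislead you, however, the subtraction would have to affect your choice. You want a ranking by total removal, and the same number comes off both scores, so it cancels exactly when you compare them. We will run the standard design. Choose the higher-scoring coating, provided that the difference is clear against the variation among runs.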